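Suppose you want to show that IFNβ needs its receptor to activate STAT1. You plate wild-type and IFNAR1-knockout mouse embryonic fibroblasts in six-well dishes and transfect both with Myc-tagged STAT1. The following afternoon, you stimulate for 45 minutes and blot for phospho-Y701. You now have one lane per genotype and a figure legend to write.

The usual reading credits any band to interferon, whether added or provoked by plasmid DNA. But overexpressed STAT1 can be phosphorylated without IFNAR1, so your knockout may look responsive. Some systems show this and others do not, and nobody knows why.

Test yours by adding untreated lanes for both genotypes. Normalize phospho-Y701 to total STAT1, then divide treated by untreated. You want a large rise in wild-type cells and a ratio near one in knockouts. If resting bands blur that contrast, measure endogenous STAT1 in cells you have not transfected.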